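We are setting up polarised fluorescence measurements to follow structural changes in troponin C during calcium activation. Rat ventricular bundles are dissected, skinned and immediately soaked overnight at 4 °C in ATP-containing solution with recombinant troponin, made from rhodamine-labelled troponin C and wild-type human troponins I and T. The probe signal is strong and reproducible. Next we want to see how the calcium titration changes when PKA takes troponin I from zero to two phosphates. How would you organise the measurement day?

Begin the day by dephosphorylating the exchanged bundles, because your first titration may otherwise be far from zero phosphate. A night with ATP can leave around one phosphate per troponin I in freshly skinned muscle. Some is on leftover native protein, and the rest is probably added to your recombinant complex by retained kinases, despite the cold. An optical readout is affected just as force is: the filaments start partly shifted, and PKA appears to do too little.

Timing matters most. Phosphate removed before the soak can return overnight, while kinase inhibitors cannot clear what is already there.

Mount a fully exchanged bundle and rinse out ATP with three changes of rigor buffer, made of 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT. Follow with three changes of an EGTA-free version containing 1 mM MnCl₂, as EGTA would capture the phosphatase's manganese. Add 3,000 units/mL lambda phosphatase in this solution and leave it for an hour at room temperature. Give three ten-minute washes in relaxing solution, set sarcomere length and titrate at once. Then apply PKA and titrate the same bundle again.

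The overnight kinase activity is inferred from sparse evidence, so verify it in your bundles. Collect fresh, exchanged, phosphatase-treated and PKA-treated samples, along with a time-matched sample without PKA. On Phos-tag Westerns, calculate phosphate per molecule as (1P + 2 × 2P)/(0P + 1P + 2P), aiming below 0.1 at baseline. Load standards for both species, because human 1P overlaps rat 0P. Measure replacement separately from the slower human troponin T band.

Finally, the phosphatase also acts on myosin-binding protein C, troponin T and the regulatory light chain. PKA rephosphorylates the first of these, so your probe may report more than troponin I alone.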